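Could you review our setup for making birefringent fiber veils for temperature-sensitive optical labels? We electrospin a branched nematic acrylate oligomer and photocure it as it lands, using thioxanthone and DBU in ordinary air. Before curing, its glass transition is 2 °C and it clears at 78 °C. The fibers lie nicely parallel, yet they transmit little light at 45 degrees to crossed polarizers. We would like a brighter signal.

Parallel fibers can contain disordered mesogens, and yours may be relaxing before the network forms. I would try collecting at about 50 °C, comfortably below your clearing point. Generic activation energies might persuade you to cool instead, but they can point the wrong way. Orientation lasts only once it is crosslinked in, and heat probably accelerates that through quicker propagation, more mobile chain ends and less interference from oxygen.

Aim an infrared lamp at the drum, measure the surface temperature, and leave the surrounding air around 26 °C. Run the surface at roughly 8 m/s under 0.4 W/cm² of 365 nm light. Support fast gelation with thioxanthone at 8–16% and DBU at 12–20% of the oligomer's weight.

Make an unheated veil of similar thickness too. After washing both in dichloromethane, compare their birefringence and inspect them for fusion by electron microscopy. Verify any gain in orientation by X-ray scattering.

That control matters because the size of the benefit is unknown, the explanation is inferred, and 50 °C is only a starting value.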